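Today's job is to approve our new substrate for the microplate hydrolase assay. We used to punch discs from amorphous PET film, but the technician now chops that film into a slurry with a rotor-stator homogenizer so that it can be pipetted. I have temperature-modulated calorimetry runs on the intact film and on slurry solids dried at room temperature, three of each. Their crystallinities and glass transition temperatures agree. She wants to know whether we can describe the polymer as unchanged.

Neither number tells me how much of the polymer is still mobile. Homogenizing could convert mobile amorphous PET (MAF) into rigid amorphous PET (RAF), probably through frictional heat. RAF resists enzymes without counting as crystal, and it contributes nothing to the glass transition step. What I need, then, is the height of that step.

The modulated runs help, because the reversing signal separates the step from relaxation and cold crystallization. After confirming the heat-capacity calibration, I will take each first heating, extrapolate the reversing heat-capacity baselines to the transition midpoint, and read their separation as ΔCp.

That gives MAF = ΔCp/(0.405 J/(g·K)). The melting and cold-crystallization enthalpies from total heat flow give Xc = (ΔHm − |ΔHcc|)/(140 J/g), leaving RAF = 1 − Xc − MAF.

I will sign only if all three match the film within uncertainty, remembering that an error of 0.02 J/(g·K) moves MAF by five percentage points. Even then I should write "unchanged in bulk," because calorimetry can miss an altered surface.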